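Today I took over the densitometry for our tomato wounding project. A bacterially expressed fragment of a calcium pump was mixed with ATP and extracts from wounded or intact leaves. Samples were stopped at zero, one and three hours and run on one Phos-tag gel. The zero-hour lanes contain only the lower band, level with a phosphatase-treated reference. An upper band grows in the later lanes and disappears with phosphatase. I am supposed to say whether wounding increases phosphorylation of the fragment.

I need to be sure that the upper band belongs to the incubation. Protein from E. coli sometimes arrives with phosphate already attached, and then the final shift exaggerates what an extract did. That would show up as an upper band at zero hours. These lanes have none, and the starting material lines up with the dephosphorylated reference. I have no reason to clean up the substrate or redo the reactions.

So this is ordinary densitometry. I will draw matching boxes around the two bands, subtract the gel background, and calculate upper/(upper + lower) in each lane. Because the starting fraction is zero, each later value is already the net gain.

Then I will plot those values against time for wounded and intact leaves, after confirming that equal amounts of extract went in. If the wounded curve is consistently higher across independent extracts, I will report that wounding increases net phosphorylating activity toward the fragment. I will leave the responsible enzyme open, because either more kinase activity or less phosphatase activity could produce that pattern.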